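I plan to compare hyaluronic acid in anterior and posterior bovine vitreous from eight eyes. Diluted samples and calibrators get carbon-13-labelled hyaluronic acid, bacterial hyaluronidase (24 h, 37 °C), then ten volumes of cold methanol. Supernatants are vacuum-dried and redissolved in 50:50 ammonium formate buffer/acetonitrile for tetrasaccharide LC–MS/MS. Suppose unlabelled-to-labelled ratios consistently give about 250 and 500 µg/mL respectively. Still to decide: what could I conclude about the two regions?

I could conclude that posterior vitreous in these bovine eyes contains about twice the hyaluronic acid concentration of anterior vitreous, roughly 500 versus 250 µg/mL, taking those as the dilution-corrected values.

The main thing to consider is whether the regions could simply yield different amounts of tetrasaccharide from the same amount of polymer. They may differ in collagen content and viscosity, and digestion, methanol precipitation and redissolving need not give complete recovery. However, the carbon-13-labelled polymer goes in before all of those steps. It is cut by the same enzyme, and its fragments share the losses and ion suppression of the native fragments, so these effects cancel in the ratio. The calibrators go through the same process. A false twofold difference would need about half the native material in one region to escape digestion while the label was digested normally, which is implausible in diluted vitreous after 24 hours with enzyme.

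Each eye supplies both regions, so I will analyse the data as eight pairs and report the mean posterior-to-anterior ratio with its confidence interval. Pairing removes variation in overall concentration between animals, and a consistent doubling is well beyond the usual imprecision of isotope dilution.

Digestion erases chain length, so the result describes total hyaluronic acid per volume. On that measure, the posterior region is richer by about 250 µg/mL.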